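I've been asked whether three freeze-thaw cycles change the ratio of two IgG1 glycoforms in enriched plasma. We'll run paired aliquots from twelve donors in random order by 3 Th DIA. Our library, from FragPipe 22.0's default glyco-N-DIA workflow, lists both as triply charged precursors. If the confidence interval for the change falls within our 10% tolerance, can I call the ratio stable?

I'll be measuring only what an earlier step allowed through, and rules made for expected cases can silently exclude real ones. It reminds me of rejecting functional CRY1-expressing clones for having too little total protein, a shortage possibly caused by feedback.

Here, export omits glycans without UniMod identifiers, sometimes approaching half the identifications, and more runs won't bring them back. For an inventory, I'd want a direct Byonic search with MS1-derived precursors. Our library may well have those gaps, but they could spoil this answer only by removing something in my calculation. Both glycoforms are already entries, and their ratio uses no total over other forms.

That result would support stability of this ratio within our tolerance. I'll use the existing library, extract both signals and compare the paired aliquots.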